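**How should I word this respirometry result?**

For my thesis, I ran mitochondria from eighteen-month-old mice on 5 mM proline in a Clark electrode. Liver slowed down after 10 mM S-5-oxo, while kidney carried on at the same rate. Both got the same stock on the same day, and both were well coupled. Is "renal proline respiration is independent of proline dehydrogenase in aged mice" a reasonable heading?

**Accepted answer**

That heading would mistake an ineffective inhibitor for an uninvolved enzyme. S-5-oxo can behave this way without any contribution from aging: it curbs mouse liver respiration on proline and spares kidney. Your liver run shows that the stock works, but it cannot show that the kidney enzyme was blocked.

The experiment you need uses **tetrahydro-2-furoic acid (THFA)**, which inhibits in both tissues.

First, set up chambers with 2 mM ADP and your usual 5 mM proline. Skip glutamate, malate and succinate, since the first two mask proline's effect and the third amplifies it. Measure rates at 2, 5 and 10 mM THFA without changing proline, which competes with it. Look for a progressive decline.

Second, check the enzyme itself, dosing THFA and S-5-oxo equally and including an uninhibited tube. Each tube gets 0.25 mg mitochondria, 10 µg alamethicin, 1 µM cytochrome c and 10 mM proline in 50 mM phosphate at pH 7.4. After half an hour at 25 °C, add 0.5 volume of 10% trichloroacetic acid and 0.1 volume of fresh 0.1 M 2-aminobenzaldehyde in 40% ethanol. Let the color develop for another half hour, zero on a no-proline blank, and calculate product (mM) = A440/(2.58 × path length in cm).

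Third, watch membrane potential. Proline should maintain it despite rotenone and atpenin A5, and myxothiazol should abolish it. If THFA also diminishes these responses, your heading should say that kidney respiration *does* depend on proline dehydrogenase.

Be cautious about explaining the resistance. Poor uptake is unlikely to be the whole story, because S-5-oxo is weak even after permeabilization. The evidence is also thin, coming from one lab with unequal doses in the enzyme comparison. Lower proline or longer exposure might uncover inhibition, so try those separately and state your conditions.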